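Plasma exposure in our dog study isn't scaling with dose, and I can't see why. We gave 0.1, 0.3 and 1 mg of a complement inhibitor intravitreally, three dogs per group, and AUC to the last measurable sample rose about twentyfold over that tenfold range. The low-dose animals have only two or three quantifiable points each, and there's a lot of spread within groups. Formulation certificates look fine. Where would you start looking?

I would start with truncation of the low-dose AUC by the quantitation limit. With only two or three measurable points, AUClast misses much of the long tail produced by slow release from the eye, while the high dose captures most of it. Your discrepancy is only twofold after dose normalisation, which truncation and three variable dogs per group could easily produce.

Overlay individual dose-normalised profiles on a log scale, then compare Cmax/dose and partial AUC/dose over a window quantifiable in all groups. As a quick check, divide the 1 mg concentrations by ten, discard those below the limit and recalculate AUClast. If the results resemble your 0.1 mg group, censoring is enough to explain it. Reassay retained samples with a more sensitive method if stability permits, or fit all groups with those results treated as censored. Avoid extrapolating to infinity from so few points.

If early concentrations are also disproportionately low, look at delivered dose. Certificates will not capture reflux, syringe dead space, on-site dilution errors or adsorption, which matters most at the lowest concentration. Review injection records and assay mock doses passed through the same syringe and needle after the same hold time. Poor recovery calls for low-binding materials or a compatible surfactant. Check body weights and whether one or both eyes were dosed, too.

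Next I would consider target binding. Circulating complement proteins can be abundant enough to bind much of a low dose, so a free-drug assay may show greater than proportional exposure. Find out what yours measures and compare it with total drug. Saturable target-mediated clearance is also possible, and would be best tested intravenously. For a biologic, abrupt losses after about two weeks warrant anti-drug antibody testing.

For now, report individual values and say that proportionality cannot be established at the low dose. The 0.3 versus 1 mg comparison is more informative, and in a repeat I would improve assay sensitivity before adding dogs.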